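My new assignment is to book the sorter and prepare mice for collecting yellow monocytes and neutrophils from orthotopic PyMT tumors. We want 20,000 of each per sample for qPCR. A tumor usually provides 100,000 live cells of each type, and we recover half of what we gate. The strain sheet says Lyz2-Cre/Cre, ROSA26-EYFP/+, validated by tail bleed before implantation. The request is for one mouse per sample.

The validation was done on blood before there was any tumor. Labeling inside the tumor could be much poorer, and I cannot treat Cre/Cre as insurance. Safer guesses are one neutrophil in five, and one in two for monocytes, as for macrophages and CD11b+ dendritic cells.

Multiplying live cells by labeled fraction by recovery gives me 100,000 × 0.5 × 0.5 = 25,000 monocytes, but only 100,000 × 0.2 × 0.5 = 10,000 neutrophils. Neutrophils therefore set the requirement at two mice per sample.

These guesses have a narrow basis, a single model and reporter, and other labs report mixed results. Before booking, I will stain a few endpoint tumors, gate by lineage markers, and measure EYFP against a tumor from a Cre-negative mouse, then redo the arithmetic. I will take matching blood and lungs too. Lung neutrophils ought to fare better, and near-total alveolar macrophage labeling will be my positive control.

If the qPCR is meant to describe whole populations, I will collect by antibodies regardless of color.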